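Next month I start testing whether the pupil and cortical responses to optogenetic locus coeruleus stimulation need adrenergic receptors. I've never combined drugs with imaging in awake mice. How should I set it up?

Use a within-mouse crossover, with the same stimulation before and after an antagonist or vehicle, one treatment per session, in counterbalanced order at least 48 to 72 hours apart. Six to eight mice plus a few opsin-negative controls is a reasonable start. Spend this month habituating them to head fixation and injections, and pilot the doses in two animals.

These are typical intraperitoneal starting doses:

- Prazosin at 1 mg/kg blocks α1 receptors. It dissolves poorly in saline, so dissolve it in warm water first and match the vehicle.
- Propranolol at 5 to 10 mg/kg blocks β receptors. Test it separately, then combined with prazosin.
- Atipamezole at 0.5 to 1 mg/kg blocks α2 receptors. Save it for later, because it also increases norepinephrine release.

Record 15 minutes of baseline trials, inject, wait 20 to 30 minutes, and repeat in the same field. Try 10 ms pulses at 5, 10 and 20 Hz for two seconds, about a minute apart, at a power giving submaximal dilation. A subcutaneous line placed beforehand lets you dose without disturbing the field, though you should pilot the timing for that route.

The main trap is that prazosin acts directly on the iris dilator, so a smaller dilation does not establish a central effect. Applying an α1 blocker to one eye in a separate session helps estimate that contribution. Keep ambient light constant with the pupil mid-range, mask the stimulation light, and report absolute diameter as well as change.

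These drugs also alter arousal and blood vessels. Keep the mouse warm, track locomotion and whisking, and compare trials in matched states. For widefield imaging, include hemodynamic correction or a GFP-only control. Your key comparison is the change after drug against the change after vehicle, with the mouse as the unit.

If sedation muddies the result, or you need to show that the receptors are cortical, apply antagonists through a cannula or window port. Decide that before surgery.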